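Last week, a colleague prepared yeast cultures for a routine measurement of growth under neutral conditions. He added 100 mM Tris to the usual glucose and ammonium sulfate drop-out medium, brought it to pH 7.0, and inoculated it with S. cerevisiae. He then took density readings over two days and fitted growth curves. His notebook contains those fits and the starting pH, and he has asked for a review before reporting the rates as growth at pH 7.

The starting pH of a batch culture says little about its later pH, because cells release acid as they take up ammonium. Tris buffers poorly below 7, so these flasks probably ended near pH 4, and this much Tris also slows growth. The rates should not be reported as neutral-pH values.

Neither obvious repair works well. Citrate-phosphate produces a long lag at neutrality even at around 35 mM, and an all-urea medium drifts upward and may support much slower growth.

He should repeat the work with both nitrogen sources, 2.5 g/L of ammonium sulfate and the same amount of urea. Their opposite effects on pH largely cancel, allowing normal growth with only 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. The remaining ingredients are 20 g/L glucose, his drop-out mix, and 1.7 g/L nitrogen base containing no ammonium sulfate or amino acids. After setting the pH, he should filter the medium to spare the urea from heat.

He can expect a decline of roughly 0.3–0.5 units. As this has been checked in few strains, he should run an unbuffered growth control and take pH readings at inoculation, mid-run and harvest.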